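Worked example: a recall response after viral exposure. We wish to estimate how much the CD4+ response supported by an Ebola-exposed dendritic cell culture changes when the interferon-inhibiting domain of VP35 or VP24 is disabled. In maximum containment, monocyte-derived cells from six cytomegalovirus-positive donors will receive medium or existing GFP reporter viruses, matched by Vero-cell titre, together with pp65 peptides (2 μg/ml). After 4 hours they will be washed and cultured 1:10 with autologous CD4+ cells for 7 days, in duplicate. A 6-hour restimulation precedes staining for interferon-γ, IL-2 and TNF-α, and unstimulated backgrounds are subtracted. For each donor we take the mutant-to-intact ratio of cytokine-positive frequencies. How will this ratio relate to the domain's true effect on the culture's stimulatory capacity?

One thing to consider is that equal Vero titres need not give equal infection in dendritic cells, because Vero cells make no type I interferon and a mutant may be restricted in cells that do. That would matter if you were claiming an effect per infected cell. You are asking about the whole culture at matched input, though, so altered infection and bystander maturation are part of the domain's effect. Entry should also be similar, since the glycoprotein is unchanged, and GFP will help you interpret any later differences.

The other concern is a ceiling on the recall response. Seven days of expansion could compress the ratio if both arms approached their maximum. However, pp65-specific cells usually start at roughly a percent or less of CD4+ cells, and intact virus leaves dendritic cells poorly matured, so there should be room for an increase. Your medium-plus-peptide arm provides a useful reference.

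I would expect the donor-paired ratio to be a fair estimate of the change in the response that the culture supports, with values above one meaning that disabling the domain improves stimulation. Report it as the fold change in day-7 cytokine-positive frequency for the whole exposed culture.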